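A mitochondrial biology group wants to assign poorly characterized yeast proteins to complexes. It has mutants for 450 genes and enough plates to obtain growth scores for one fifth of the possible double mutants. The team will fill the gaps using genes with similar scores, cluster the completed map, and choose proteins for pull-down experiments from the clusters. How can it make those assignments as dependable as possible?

Clusters inherit imputation errors, and imputation needs partners measured against both genes being compared. Random scattering at coverage f supplies each with probability f², giving 450 × 0.2² = 18.

Fully profiling m genes instead leaves 1 − f ≈ (1 − m/N)² unmeasured, so m ≈ 450(1 − √0.8), or about 47 shared partners. That probably identifies neighbors more reliably.

Therefore, cross about 45 randomly chosen genes against everything, spending the remainder on random pairs outside that panel. Evidence for panels is mixed, so check predictions against those withheld scores before clustering.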